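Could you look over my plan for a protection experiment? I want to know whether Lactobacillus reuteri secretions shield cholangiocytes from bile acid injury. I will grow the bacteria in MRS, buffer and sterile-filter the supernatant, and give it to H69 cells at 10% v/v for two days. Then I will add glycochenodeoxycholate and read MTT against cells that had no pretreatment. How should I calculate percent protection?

A quick calculation would mix bile acid injury with injury from the pretreatment, and could hide real protection. Two days in 10% plain MRS costs H69 about a third of its MTT signal. H69 is far hardier than BEAS-2B, owing in my opinion to better enzymatic and antioxidant defences, but its tolerance falls with time.

Settle the dose first. Run twofold dilutions of uninoculated, pH-matched MRS from 40% to below 0.1%, with untreated wells and cell-free blanks, using your own medium and full schedule. Your ceiling is the highest concentration leaving about 90% of the untreated signal. Dividing by a broth control above that level still leaves you challenging damaged cells.

Next, pretreat with supernatant or equal broth at and below the ceiling, each with and without bile acid. For each pretreatment, calculate fractional loss as 1 − challenged/unchallenged, using blank-subtracted signals. Percent protection is 100 × (1 − loss with supernatant/loss with broth).

Protection may or may not be detectable that dilute. Drop the 10% dose, and test the ceiling and two dilutions beneath it.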